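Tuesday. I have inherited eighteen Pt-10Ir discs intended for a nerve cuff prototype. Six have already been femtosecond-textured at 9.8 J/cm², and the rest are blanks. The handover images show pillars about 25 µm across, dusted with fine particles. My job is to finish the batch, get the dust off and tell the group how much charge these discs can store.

The dust must go, because it adds charge storage that disappears with cycling. My reflex is a minute of ethanol sonication, but that could knock 5–10 µm chunks off these pillars. I would report low charge storage and capacitance from discs that still looked fine.

I'll use CO₂ snow, aimed about 30° to the stage. It should give similar stability, though I may still lose pieces up to 2–4 µm. First I need reference images at 1,000×, 5,000× and 20,000×, so I can revisit those exact spots and find the mildest effective spray.

Three discs stay uncleaned. I'll also spray three blanks during lasing, measuring the beam energy through the jet, since that timing may win at this fluence.

Each group of at least three gets 45 cycles in phosphate-buffered saline, from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s. I'll judge stability directly from matched images because these pillars are too deep for dependable height reconstruction. For stable discs, I'll report one cycle's ∫|I|dt per geometric area and Randles capacitance per area. None of this establishes implanted durability.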